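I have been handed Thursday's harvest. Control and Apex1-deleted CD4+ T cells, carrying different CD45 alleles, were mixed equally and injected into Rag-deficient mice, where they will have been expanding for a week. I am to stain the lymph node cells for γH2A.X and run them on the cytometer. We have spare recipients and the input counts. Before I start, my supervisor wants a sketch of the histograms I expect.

What makes this signal? Kinases respond to breaks and stressed forks, so healthy dividing T cells should be bright. Without Apex1, abasic sites largely stay uncut, and cells cycle less and die more. I will therefore draw the knockout peak to the left, despite its heavier damage.

For each mouse, I will divide knockout intensity by control intensity, expecting less than one. Damage needs its own measurements: an aldehyde-reactive probe for abasic sites and annexin V for apoptosis, both of which should rise. Labs report mixed results, so Thursday must test my sketch.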